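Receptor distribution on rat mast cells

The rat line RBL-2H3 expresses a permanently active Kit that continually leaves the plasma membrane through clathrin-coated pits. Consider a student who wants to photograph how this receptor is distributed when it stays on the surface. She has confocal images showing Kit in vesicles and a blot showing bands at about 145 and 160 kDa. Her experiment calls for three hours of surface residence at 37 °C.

Two entrances must be shut. When only clathrin is inhibited, active Kit appears to enter through rafts instead and is destroyed faster, leaving visibly less by three hours. The student should therefore apply 50 µM Pitstop 2 simultaneously with the raft disruptor filipin at 1 µg/mL, keeping both present throughout. Retention means a stained cell outline together with an undiminished mature band at 160 kDa, corrected for loading. Because rescue is little tested and laboratories disagree, she should verify it in rat cells alongside vehicle and single-drug controls.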